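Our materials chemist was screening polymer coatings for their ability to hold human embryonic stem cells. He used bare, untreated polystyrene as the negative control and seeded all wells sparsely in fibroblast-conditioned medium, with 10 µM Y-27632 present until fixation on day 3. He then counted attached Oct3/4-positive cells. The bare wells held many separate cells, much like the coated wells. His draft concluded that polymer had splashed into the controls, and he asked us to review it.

The control wells need no stray polymer to look like this. In conditioned medium with continuous Y-27632, human ES cells can attach to untreated polystyrene and multiply there. The medium probably provides attachment factors, although the drug's part in adhesion is unexplained. The cells remain apart because inhibiting ROCK reduces the myosin II activity on which their junctions rely. His screen therefore cannot yet credit any coating with attachment.

We recommend repeating it in this order.

1. Most importantly, test every surface in both conditioned medium and mTeSR, each with and without 10 µM inhibitor. Use fresh bare plates that have never been near the polymers.
2. Make bare plastic with mTeSR and inhibitor the negative control, since cells should fail to attach. Poly-D-lysine in that medium provides an attachment control, and Matrigel in conditioned medium provides colonies.
3. Dissociate with trypsin-EDTA, seed about 10,000 cells/cm² and hold each dose constant. Count attached cells on days 2–3, comparing each coating with bare plastic in matching medium and dose.
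4. Assess arrangement by staining Oct3/4 and E-cadherin. Report the number of Oct3/4-positive cells with a line of E-cadherin at a shared border over the number of all Oct3/4-positive cells. Use about 50–100 cells in at least five areas, in three independent experiments. Location matters because protein abundance may not change.
5. Carry promising coatings forward with splits every 3–4 days. Require Oct3/4, Nanog, three-germ-layer potential and renewed colony formation on Matrigel without drug.

Attachment to bare plastic has only qualitative support from one laboratory, and his polymers may behave differently. The fresh plates offer a direct check. If they hold cells well only when conditioned medium and inhibitor are combined, he can drop the splash explanation.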